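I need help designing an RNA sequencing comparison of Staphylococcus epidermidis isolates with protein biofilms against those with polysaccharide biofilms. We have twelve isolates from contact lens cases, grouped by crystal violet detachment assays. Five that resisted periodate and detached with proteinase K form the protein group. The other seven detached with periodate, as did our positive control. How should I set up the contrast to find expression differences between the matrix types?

Verify the groups before sequencing. Your five may also depend on poly-N-acetylglucosamine (PNAG), which periodate can miss despite a working control, and that would blur the contrast.

Treat washed biofilms of all twelve with PNAG-cleaving dispersin B (20 µg/ml, 30 minutes, 30°C), beside proteinase K and matched buffers. Rerun periodate too, to check for disagreement, since some labs never encounter this resistance. Isolates removed by both enzymes form a separate mixed group. Then contrast those removed only by dispersin B with those removed only by protease and negative on an anti-PNAG blot.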